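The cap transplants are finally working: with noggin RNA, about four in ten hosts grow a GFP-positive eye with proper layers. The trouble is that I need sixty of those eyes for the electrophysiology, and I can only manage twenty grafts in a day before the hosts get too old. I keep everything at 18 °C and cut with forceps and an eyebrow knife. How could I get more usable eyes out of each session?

Stagger your hosts, since their age is what ends your day. Fertilize three batches two to three hours apart and, after injections, spread embryos between 14, 16 and 18 °C. Keep donor caps with their intended hosts, plus intact donor siblings for staging. The coldest groups can supply a second day, and grafting on a plate cooled to about 15 °C stretches each window further.

Next, save that window for surgery. Prepare wells and spare knives, sort for bright, even GFP, and remove vitelline membranes just before each batch. Work in groups of five, using half a cap per host. A colleague handling preparation and recovery helps considerably.

Then work on the success rate. Frog caps form retina more reliably when Activin/Nodal is blocked along with BMP, and enough noggin can do both. Compare your noggin dose with twice and four times as much, including about 20 pg per cell at the two-cell stage, checking spare caps for rax and pax6. Also try 100 µM SB431542 on noggin caps from cutting to stage 15, rinsing before grafting. Dual blockade doesn't help in every system, so compare yields and light responses before switching. If failures have GFP beside the eye, improve placement. Mostly unlabeled eyes suggest leftover host eye field, while absent GFP suggests lost grafts, so hold them under a coverslip fragment for 20 to 30 minutes.

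At your current rate, sixty eyes takes eight sessions. Thirty-five grafts a day brings that to five with no improvement in success, and I'd plan six to cover rearing and recording losses. Space the sessions to match your recording capacity, so tadpoles don't outgrow the stage you need.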